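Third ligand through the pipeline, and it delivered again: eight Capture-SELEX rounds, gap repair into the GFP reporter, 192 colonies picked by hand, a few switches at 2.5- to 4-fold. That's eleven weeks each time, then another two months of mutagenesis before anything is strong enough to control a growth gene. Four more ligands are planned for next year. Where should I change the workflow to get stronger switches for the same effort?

Replace the hand picking with cell sorting. Capture-SELEX enriches for binding and oligo release, so strong regulators are rare, and 192 colonies barely samples them.

Scale gap repair to 100,000 to a million transformants, in a reporter with constitutive mCherry for normalization. For off switches, sort bright cells without ligand, regrow with ligand, and collect the dimmest 1 to 5%. Repeat two or three times, finishing with a bright sort to remove broken reporters, then test 96 clones. That takes about three weeks with a core facility.

Recover the time by stopping Capture-SELEX once ligand elution clearly exceeds background, often around round five or six, and cloning that pool alongside the previous one. Fold the mutagenesis into the sorting too, with error-prone PCR after the first cycle. Sequencing four expression bins with and without ligand then scores thousands of variants and shows which changes to combine.

Capture also washes away aptamers that bury the docking sequence in their own fold, however well they regulate. How often that costs you the best switch is uncertain, so try a separate, parallel column selection on one ligand you can immobilize without masking its binding groups. Run about ten rounds, eluting with free ligand, and sort rounds six, eight and ten for rare outliers, even if they look inactive overall.

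Without a sorter, use a URA3 reporter, alternating medium lacking uracil with 5-FOA plus ligand. Titrate the 5-FOA first, and expect some escape mutants.

Before next year's ligands, pilot the sorting on a frozen pool, where you know the score to beat. Also try two or three tandem copies of your best existing switches. Their effects can roughly multiply, at the cost of basal expression, and that alone might control your growth gene.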